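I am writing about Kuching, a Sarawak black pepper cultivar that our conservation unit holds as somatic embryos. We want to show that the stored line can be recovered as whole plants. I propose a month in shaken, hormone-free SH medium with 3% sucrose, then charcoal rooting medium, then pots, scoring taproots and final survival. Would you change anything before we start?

I would change the sugar. Karimunda and Sreekara pepper embryos converted in 3% sucrose root weakly, and about half are lost at hardening even after charcoal medium. In 3% glucose they grow thick, branched taproots and almost all survive immediate potting. The advantage is untested in unrelated cultivars, but glucose is the first thing to try for Kuching. Maintain the line on 1% sucrose, since 3% glucose gives little multiplication. Then shake torpedo-stage embryos in SH with 3% glucose for 30 days, renewing it at day 15, and pot them directly under moistened clear bags.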